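Seeing one fluorescent protein in a cell given four plasmids, a hasty observer would conclude that all four are working. Often they aren't, and nobody knows why. Counting such cells as complete makes the full set look less productive than it is. Evidence that one part of an intervention succeeded doesn't establish the rest.

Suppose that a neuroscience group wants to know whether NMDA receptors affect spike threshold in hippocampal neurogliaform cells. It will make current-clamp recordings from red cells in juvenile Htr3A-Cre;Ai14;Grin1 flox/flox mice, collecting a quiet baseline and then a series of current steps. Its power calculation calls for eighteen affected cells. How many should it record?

Here the Cre enzyme has two jobs, switching on a red marker and disabling a receptor gene, and only the first is visible. Eighteen red cells would include many with working receptors, so a real shift in threshold might be missed.

With this driver, about a quarter lose all synaptic NMDA current, while half retain NMDA/AMPA current ratios above 1, with no improvement by the third week. Another driver, Nkx2.1-Cre, gives nearly complete loss with the same allele, so each cross needs calibration.

The group should start by allowing thirty-six recordings. Since current clamp can't supply the ratio, it needs a proxy, calibrated in cells with both measurements. Spontaneous excitatory event rates above the control maximum, about 4 Hz, identify most affected juvenile cells. It should classify each cell that way, never test event rate as an outcome, and compare thresholds with those of apparent escapers in the same slices.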